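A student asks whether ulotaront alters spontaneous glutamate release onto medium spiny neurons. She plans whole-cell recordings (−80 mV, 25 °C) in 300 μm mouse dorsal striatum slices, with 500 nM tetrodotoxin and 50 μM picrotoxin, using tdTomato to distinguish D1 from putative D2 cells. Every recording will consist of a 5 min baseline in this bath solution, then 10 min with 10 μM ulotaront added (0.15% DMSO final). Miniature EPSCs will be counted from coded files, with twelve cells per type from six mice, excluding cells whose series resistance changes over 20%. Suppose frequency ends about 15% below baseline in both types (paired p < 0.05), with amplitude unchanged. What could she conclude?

A fall in miniature EPSC frequency with steady amplitude usually suggests reduced presynaptic release. Here, however, the drug period always comes later than the baseline, so the paired test measures the combined effect of ulotaront and up to ten more minutes of recording. Frequency can drift as the cell is dialysed, the slice settles into tetrodotoxin, or access worsens within the permitted 20% and small events slip below threshold. Drift of roughly 10 to 20% is plausible over this interval, enough to account for the whole result. Coded files prevent scoring bias but cannot remove real drift. A similar fall in D1 and putative D2 cells offers no reassurance, because rundown would affect both.

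The solvent also arrives with the drug, since the baseline is not described as containing matched DMSO. At 0.15%, its effect is probably small and less worrying than elapsed time, but even a few percent would be an appreciable part of a 15% change.

She could conclude only that frequency fell about 15% during the recordings, with no detectable amplitude change. Whether ulotaront caused it cannot be judged from this design. She should include 0.15% DMSO throughout and interleave vehicle-only recordings of both cell types from the same mice, with the same delay after break-in, solution switch and analysis windows, using a fresh slice each time. The drug effect is then the difference between the baseline-normalized changes in the two groups. If vehicle cells also fall about 15%, there is no evidence of a drug effect. If they fall clearly less, the result supports a modest reduction in spontaneous glutamate release.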